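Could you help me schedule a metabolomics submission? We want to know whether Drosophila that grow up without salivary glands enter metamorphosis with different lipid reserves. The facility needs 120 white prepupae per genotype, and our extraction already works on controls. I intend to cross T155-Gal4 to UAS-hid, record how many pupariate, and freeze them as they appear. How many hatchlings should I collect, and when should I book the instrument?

Hold the booking until you have changed the driver. With UAS-hid, T155 can be expected to leave no surviving larvae, as can AB1, C147 and 34B, so a larger collection is unlikely to fill your tubes. The likely explanation is that hid also kills vital tissue. Gland loss itself is compatible with pupariation.

Here is the order I would follow.

1. Get hsp70-Gal4 built from GawB, such as the third-chromosome insertion known to work. Read the construct description, as other heat-shock lines may differ. You will use it without heat shock, relying on its constitutive activity in larval salivary glands.
2. Mate it to UAS-nuclear-GFP flies and inspect all three instars under your culture conditions. Fluorescence should be confined to the glands.
3. Make the experimental cross to flies carrying UAS-hid together with that reporter.
4. Maintain 25°C from laying until collection. Never let the animals reach 30°C, including under lamps, or Gal4 may be induced throughout the body.
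5. Mix dry yeast and water about one to one, serve it fresh and prevent it from drying. Soft food probably compensates for lost lubrication. Feed controls identically, because diet affects lipids.
6. Establish that surviving hid larvae lack visible glands while reporter-only larvae show them clearly. Stray green nuclei signal unwanted induction.
7. In a pilot, follow counted hatchlings and calculate the proportion p that pupariate. Take its lower confidence limit and collect at least 120 divided by that value. If your limit were 0.4, for example, you would need 300 hatchlings.

Book from the pilot's timing, since there are no established figures for survival or developmental delay. When interpreting the lipids, remember that the exact time of gland loss is unknown and that survivors could still express hid in nonessential tissues.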